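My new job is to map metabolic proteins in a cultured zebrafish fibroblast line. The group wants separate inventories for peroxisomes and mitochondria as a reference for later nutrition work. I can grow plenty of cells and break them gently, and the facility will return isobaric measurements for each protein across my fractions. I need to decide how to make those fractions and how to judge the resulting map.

My instinct is to use a gradient because it ought to resolve more. But I need one particular pair. In gently lysed human osteosarcoma cells, the 8–18% iodixanol workflow does win overall, and it can tell peroxisomes from mitochondria, yet finely stepped differential centrifugation pulls those two further apart. Choosing by overall resolution could cost me the distinction I care about.

That advantage isn't established in fish cells. Results also differ between labs, with mouse liver giving good separation by pelleting and then denser iodixanol. I have grounds for trying pelleting first, and my own markers will have to settle it.

I'll use a ball-bearing homogeniser and isotonic, detergent-free sucrose, then remove intact cells at 200 × g. From there I'll raise the force through nine pellets, the last at 120,000 × g, and retain what stays in solution. Mixed pellets are fine. I won't drop spins or lyse more harshly, since I couldn't count on the advantage surviving either change.

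Next I'll blot every pilot fraction for both target organelles, endoplasmic reticulum (ER), lysosomes and endosomes, using antibodies that recognise the fish proteins. In the human cells, ER is a close neighbour of peroxisomes and lysosomes of mitochondria. Endosomal proteins pellet with peroxisomes in another human line, so they could slip into my inventory.

For the facility, each replicate goes into a single multiplex. I'll rescale each protein so its values add to one. For every pair of compartments, I'll calculate mean distance between marker sets over mean distance within each, across all fractions. Anything near one is poorly resolved. I'll also plot later principal components, since the first two can hide a clean split.

If both targets reproducibly stand apart from each other and the other three compartments, I'll make the two inventories. If not, I'll test pelleting followed by denser iodixanol, and merge any classes that remain inseparable.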